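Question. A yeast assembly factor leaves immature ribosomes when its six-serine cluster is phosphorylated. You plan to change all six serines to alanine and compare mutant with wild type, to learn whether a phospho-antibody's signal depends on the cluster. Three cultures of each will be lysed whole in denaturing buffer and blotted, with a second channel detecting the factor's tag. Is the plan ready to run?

Model answer. Lower expression of the mutant could imitate a loss of signal, but the tag channel accounts for that.

More interesting is the reliance on one wholesale change, since extensive alterations can cancel defects that limited ones cause. In a release experiment, replacing every serine can hide the retention seen with a subset, probably by weakening binding. That misleads when normal release or growth is taken to mean that phosphorylation is unnecessary.

No such inference is being made here. The mutant may well fall off the particle unaided, but a denatured whole-cell lysate contains bound and free factor alike, and alanine cannot be phosphorylated in either. The plan is ready. Run wild type and the six-alanine mutant, divide the antibody signal by the tag signal, and read its loss as dependence on the cluster.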